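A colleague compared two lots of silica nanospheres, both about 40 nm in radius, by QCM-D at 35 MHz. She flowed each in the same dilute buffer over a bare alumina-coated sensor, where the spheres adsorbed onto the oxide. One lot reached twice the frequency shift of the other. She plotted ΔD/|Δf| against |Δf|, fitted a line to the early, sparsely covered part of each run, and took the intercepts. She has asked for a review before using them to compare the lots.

Data like these arise because each particle moves with the oscillating crystal and disturbs the surrounding liquid, lowering the frequency and dissipating energy. As particles accumulate, their flow fields overlap and the acoustic ratio changes. Extrapolating to zero is meant to recover the response of a particle without neighbors.

That aim fails when linkers hold particles roughly 10 nm or more above the surface. Hydrodynamic interactions then persist to very low coverage, the ratio drifts as |Δf|^−0.15, and samples must be compared by a in ΔD = a|Δf|^0.85. Her spheres rest on the oxide itself, with no tether to hold them away. Linear extrapolation is appropriate, and she should complete it as usual.

1. Use the same overtone and frequency normalization for both lots, and zero both signals in buffer just before adsorption.
2. Calculate ΔD/|Δf| through the adsorption phase, dropping the first points, where noise or drift makes the quotient unstable.
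3. Keep the low-coverage region, ideally below about 5% of the area. This choice matters most. Beyond it, |Δf| stops being proportional to coverage, and ΔD usually peaks near 20%. If coverage is uncertain, she can image a sensor from a run stopped early.
4. Fit ΔD/|Δf| = R₀ + m|Δf| for each run. The intercept R₀ estimates the ratio for an isolated adsorbed particle.
5. Inspect the residuals for curvature, and confirm that modestly shortening the window leaves R₀ unchanged within its uncertainty.
6. Report R₀ with its units, overtone and fitting range, and judge the difference between lots against the variation among repeat runs.

The unequal final shifts are no obstacle, because both intercepts come from the sparse beginning of adsorption. Her analysis is sound, and the lot with the higher intercept dissipates more per unit frequency shift on this surface.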